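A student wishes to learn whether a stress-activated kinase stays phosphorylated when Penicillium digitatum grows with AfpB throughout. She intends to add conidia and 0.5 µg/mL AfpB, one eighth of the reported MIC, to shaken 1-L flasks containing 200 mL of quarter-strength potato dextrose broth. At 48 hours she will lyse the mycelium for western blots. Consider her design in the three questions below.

**Will she have mycelium to lyse?**
She should not count on it. Despite the plate MIC, half her dose prevents measurable growth in such flasks in one strain, and possibly others.

**Could she treat grown mycelium instead?**
Adding 1 µg/mL to 48-hour cultures for 1 or 3 hours works, but tests the acute response.

**What suits her question?**
She should try 0.03 µg/mL from inoculation, expecting about 95% less biomass, with stunting itself possibly affecting phosphorylation. She should weigh a trial harvest, anticipating around 50 mg, and set her flask count from that.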